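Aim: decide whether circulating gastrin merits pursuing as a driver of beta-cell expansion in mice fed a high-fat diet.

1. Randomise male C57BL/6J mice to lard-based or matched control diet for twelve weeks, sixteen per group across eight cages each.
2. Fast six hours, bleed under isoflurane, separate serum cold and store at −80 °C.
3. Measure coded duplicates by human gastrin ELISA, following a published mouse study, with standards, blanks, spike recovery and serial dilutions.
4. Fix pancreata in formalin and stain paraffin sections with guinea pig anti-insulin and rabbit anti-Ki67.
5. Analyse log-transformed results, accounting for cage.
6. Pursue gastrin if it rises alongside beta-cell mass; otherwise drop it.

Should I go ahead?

Since step six rests on the serum measurement, we should work out what could move that number. Recent feeding and anaesthesia can affect gastrin, but both groups share the fast and the isoflurane. Cold separation and frozen storage limit degradation, so handling seems unlikely to mislead us.

The harder question is what a human kit recognises in mouse serum. Human and mouse gastrin-17 share their amidated C-terminus but differ near the N-terminus. An assay that needs the human N-terminus could miss mouse gastrin and report mostly background. A C-terminal antibody could work well, although it may also bind cholecystokinin, which ends in the same five residues and responds to dietary fat. Fasting cholecystokinin is normally well below gastrin, so that is the smaller worry.

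Do the planned checks settle this? Recovering the kit standard shows that human gastrin can be measured in mouse serum. Parallel dilution is encouraging, but an unrelated cross-reacting protein can dilute in parallel too, and earlier use in mice does not establish specificity. We could therefore drop gastrin because the kit cannot see it, or pursue it because obesity raises something else.

On the tissue side, the guinea pig and rabbit antibodies can be distinguished cleanly, and insulin-positive area with pancreas weight gives us mass. A parallel rise would not prove causation, but you are only deciding what to pursue.

I would make one change before committing the cohort: validate the kit on mouse sera of known gastrin status. Serum from omeprazole-treated mice should read clearly high, and gastrin-knockout serum, ideally from both diets, should read near blank and below normal fasting serum. If it fails, use an assay that passes. I cannot say this kit will fail, but I am fairly sure the present controls could miss it if it did.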